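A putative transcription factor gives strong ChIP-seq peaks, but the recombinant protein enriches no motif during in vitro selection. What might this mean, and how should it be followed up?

Most likely it is recruited by another protein, or the recombinant version is inactive. Start with motif discovery at the peak summits.

1. Another factor's motif suggests tethering or cooperative binding. Deplete that partner and repeat the ChIP, or select with both proteins together.
2. A novel, central motif suggests the selection failed. Try mammalian-expressed protein, the isolated binding domain and gentler washes, alongside a positive control. For a human C2H2 zinc-finger protein, try wheat germ extract before mammalian cells, as it tends to yield motifs more often.
3. No motif suggests recognition of chromatin or methylated DNA, so try nucleosomal or methylated libraries.
4. Peaks mainly at highly active promoters may be artefacts. Check that they disappear in knockout cells.

If it remains unclear, compare recombinant protein and nuclear extract in gel shifts on peak fragments, then ChIP a DNA-binding-domain mutant. Peaks that survive the mutation favour indirect recruitment.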